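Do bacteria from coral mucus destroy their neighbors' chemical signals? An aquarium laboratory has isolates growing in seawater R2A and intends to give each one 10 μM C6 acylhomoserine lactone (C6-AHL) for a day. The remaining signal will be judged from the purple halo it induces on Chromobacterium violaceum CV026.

Halo loss combines the effects of the cells and their surrounding liquid. Seawater R2A or casamino acids medium alone can remove the whole halo, leaving active and inactive isolates indistinguishable. It follows that the cells must be tested in a liquid that preserves the response. Grow them in R2A, pellet them, remove all the medium, and resuspend at the original volume in phosphate-buffered saline with 10 μM C6-AHL. Shake overnight at 30°C beside the same solution without cells. Only when that control gives a strong halo can a missing halo point to the isolate.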